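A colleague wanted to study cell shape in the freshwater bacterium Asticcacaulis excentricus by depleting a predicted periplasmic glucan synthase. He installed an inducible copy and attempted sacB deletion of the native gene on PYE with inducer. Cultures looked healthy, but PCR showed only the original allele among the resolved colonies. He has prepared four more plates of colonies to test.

He should change the construction medium before running those PCRs. In the related Caulobacter, OpgH depletion strains can be unobtainable in low-osmolarity PYE, yet grow well there with inducer after being built in M2G. Healthy cultures therefore offer little reassurance, and extra picking is unlikely to overcome a negligible yield. I would confirm that his parent grows in M2G, then repeat everything from recovery to patching in M2G with inducer, allowing longer incubations. Whether this carries over to his species is uncertain, so he should run PYE alongside and check complementation if both fail.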